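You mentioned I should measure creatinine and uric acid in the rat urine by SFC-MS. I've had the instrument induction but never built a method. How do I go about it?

Start with standards, especially uric acid, whose poor solubility makes it the harder one.

1. Dissolve creatinine in water and uric acid freshly in dilute ammonia.
2. Tune by infusion, starting with m/z 114 to 44 for creatinine (positive) and 167 to 124 for uric acid (negative).
3. Try a diol column at 40 °C, 120 bar and 1 mL/min, running 15 to 50% methanol containing 5% water and 20 mM ammonium formate, with 0.3 mL/min methanol make-up.
4. Warm and mix the urine to redissolve urate. Dilute twentyfold in water, add labelled internal standards, dilute tenfold in acetonitrile/methanol and centrifuge. Inject 1 µL.
5. Run seven calibrators, aiming for precision and spike recovery within 15%.

If uric acid still tails badly after a day or two, switch to HILIC.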